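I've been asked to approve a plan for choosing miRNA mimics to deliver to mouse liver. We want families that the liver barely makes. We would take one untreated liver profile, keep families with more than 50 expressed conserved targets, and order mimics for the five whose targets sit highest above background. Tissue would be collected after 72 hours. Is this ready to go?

My first thought is that tiny target sets could give freak scores, but the size cutoff covers that.

What bothers me more is that we're choosing the least of something by looking for the opposite of its effect. A brake can only be released so far. Below the amount that does anything measurable, little and none look alike, and if one group of things runs higher than another, I have to ask how the groups differed to begin with.

Here the brake is the miRNA, and the groups are different genes in one liver. Many families with unshifted targets are probably already too scarce to repress. Raised sets tend to have longer, GC-poorer 3′UTRs, which may contribute to their position, though that's unproven. We would believe we had the five scarcest families and discard equally good candidates. Finding a familiar brain miRNA among the five wouldn't validate the ranking.

So I'll send the plan back. Within one profile, lowered targets suggest an abundant miRNA, but raised targets don't mark it as scarcer than unshifted targets do. I'll use the profile only to drop families with lowered targets, taking p < 0.1 in both one-sided Wilcoxon and Welch tests. The raised and unshifted families go into a single pool, from which we'll pick on biological interest. Since some abundant miRNAs leave no signature, we'll measure the candidates in liver by RT-PCR and order mimics for five that prove scarce.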